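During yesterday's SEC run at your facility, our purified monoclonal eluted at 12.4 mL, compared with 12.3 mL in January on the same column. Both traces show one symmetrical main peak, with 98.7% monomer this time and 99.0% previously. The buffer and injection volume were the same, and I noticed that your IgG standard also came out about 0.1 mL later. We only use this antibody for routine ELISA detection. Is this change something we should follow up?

No, this needs no follow-up, and you can keep using the antibody as usual.

The IgG standard moved by the same 0.1 mL, so your antibody's position relative to it is unchanged. That points to a small difference in the column or system, such as tubing volume or the condition of the bed, which is normal between runs months apart. The change from 99.0% to 98.7% monomer is also small enough to come from baseline placement and peak integration. Even if it were real, it would not matter for ELISA detection, and the single symmetrical peak is what we want to see.

Keep your current working dilution and storage conditions, and file both traces with the standard's elution volumes for reference. There is no need to repurify or book another run. I would only look again if you notice one of the following:

1. Your ELISA positive control trends downward or the background rises, even with fresh reagents. Compare an unused aliquot with your working stock first, as that is quicker and more informative than SEC.

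2. The stock becomes cloudy or develops particles. Switch to a fresh aliquot, or spin it and remeasure the concentration before retesting it.

3. A future trace shows a new shoulder, monomer falling below roughly 95%, or a shift that the standard does not share.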